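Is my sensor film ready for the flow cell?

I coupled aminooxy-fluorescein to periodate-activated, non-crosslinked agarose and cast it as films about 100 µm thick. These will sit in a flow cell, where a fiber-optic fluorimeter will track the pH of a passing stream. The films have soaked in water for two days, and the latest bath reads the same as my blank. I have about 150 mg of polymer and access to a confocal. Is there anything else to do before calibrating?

Your blank reading comes from the bath, but your probe will read the film. Agarose releases unreacted dye so slowly that much can remain after days, even in thin sheets. Under flow, its escape would look like pH drift.

Working away from light, rinse your polymer on a solvent-resistant filter with 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve it completely in 20 mL DMSO, then add acetone until precipitation stops. Filter, rinse with 100 mL acetone and soak overnight in another 200 mL. Filter again, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.

Next, test fluorescence recovery after photobleaching. Recast at 1.5% from boiling water, cover with water and bleach several 10 µm spots on your confocal. Watch each for 500 seconds, and one for 1–2 hours. The intensity regained at the plateau, divided by the intensity bleached away, estimates the mobile fraction. Keep an untreated film as a positive control, and repeat the purification if the recast gel recovers detectably.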